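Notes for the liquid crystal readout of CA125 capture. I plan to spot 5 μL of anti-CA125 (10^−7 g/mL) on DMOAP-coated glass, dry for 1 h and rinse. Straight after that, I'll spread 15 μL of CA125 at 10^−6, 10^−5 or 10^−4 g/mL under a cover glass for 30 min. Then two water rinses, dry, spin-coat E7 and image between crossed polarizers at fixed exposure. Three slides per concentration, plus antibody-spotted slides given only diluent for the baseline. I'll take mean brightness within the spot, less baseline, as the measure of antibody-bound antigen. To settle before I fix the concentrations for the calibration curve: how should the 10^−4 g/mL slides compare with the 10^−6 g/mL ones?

Start with the antibody. Your 5 μL contains 0.5 ng, which over a spot of roughly 10 mm² gives 5 ng/cm². That is only a few percent of a monolayer even if it all survives rinsing, and drying will inactivate some. Nearly all of the spot is therefore still bare DMOAP, and you have no blocking step.

Next comes the antigen, 15 ng at the lowest concentration and 1,500 ng at the highest. Under a cover glass of about 4 cm², that supplies roughly 4 and 400 ng/cm². In a film about 40 μm thick, much of it can reach the surface within 30 minutes. There it can meet a scarce active antibody or the abundant cationic, hydrophobic coating. CA125 is a large, negatively charged mucin, so it should adsorb directly, just as you rely on the antibody doing. Some will go to the cover glass or leave in the rinses, but water is unlikely to strip protein held at many contact points.

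Could that adsorption be too small to matter? With perhaps a tenth of the antibody active, specific capacity is roughly a few ng/cm², comparable to your lowest dose. Retaining just a few percent of the highest dose on DMOAP would exceed it. E7 responds to whatever masks the coating and disturbs its upright alignment, regardless of how it is attached. Your diluent baseline contains no antigen, so it subtracts none of this.

I expect the 10^−4 g/mL slides to be clearly brighter than the 10^−6 g/mL ones, possibly saturated and probably bright outside the spot too, but mostly from directly adsorbed CA125. The increase would not measure antibody-bound antigen. Before fixing the range, run every concentration on antibody-free and irrelevant-antibody slides. Then find a blocking level that leaves E7 dark, and calibrate only where anti-CA125 slides clearly exceed those controls.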